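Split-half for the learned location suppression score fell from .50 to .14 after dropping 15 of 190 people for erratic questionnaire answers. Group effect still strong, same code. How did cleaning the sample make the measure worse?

Most likely those 15 people were supplying much of the between-person variance. Split-half reliability measures how consistently people differ, and erratic questionnaire responders may also be slow or unusual in the task, producing extreme difference scores in both halves. A few such points can lift a correlation from .14 to .50. The group effect survives because it only needs people to suppress on average, and low reliability is common for this score.

Plot one half against the other for all 190, with the excluded people coloured, and flag bivariate outliers using robust Mahalanobis distances. If the 15 sit far out along the diagonal around an otherwise round cloud, you have your answer, and the full-sample Spearman correlation should be well below .50 too. Dropping 15 random people a few thousand times will show how unusual your exclusions are.

If they look ordinary, check that the halves are still matched by participant ID, because unchanged code can misalign rows after filtering. The retained people's half scores should be identical before and after, unless trimming uses sample-wide cutoffs or the split was redrawn. A single split can also be unlucky, so average about 5,000 random splits, stratified by distractor location condition, apply the Spearman-Brown correction and bootstrap participants for an interval.

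If the low value holds, keep the exclusions, provided the rule was set independently of these results, and report both estimates. The cleaning has exposed how poorly the score ranks attentive participants. Your group effect stands, but correlations with the questionnaires will be heavily attenuated, so a null says little. Recheck any that were significant in the full sample, since the same 15 could have driven them. Adjust any that remain for capture (rare-location minus distractor-absent RT, from separate trials), because more distractible people have more to suppress.

For the present data, try a trial-level mixed model on log RT with a random slope for distractor location, which estimates how much true individual variation remains. Next time, add trials or a second session, since the scarce rare-location trials contribute most of the noise, and pilot the reliability first.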